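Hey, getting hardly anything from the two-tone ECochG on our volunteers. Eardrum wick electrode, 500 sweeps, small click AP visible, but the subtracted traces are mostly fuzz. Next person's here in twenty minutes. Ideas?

Most likely it's signal to noise. Eardrum CM is small, the suppressible part is smaller, and subtraction adds noise, so 500 sweeps often won't do it. For this person, run one condition with 4,000 to 8,000 sweeps, which buys you 9 to 12 dB.

Before they arrive, check that you aren't averaging opposite polarities together, which keeps the AP but cancels CM, and that the filters pass your probe. Try 1 kHz at about 75 to 80 dB SPL with a 2.1 kHz suppressor 10 dB higher, provided the level and longer duration fit your approved exposure limits. A nearby suppressor can leave a smaller residual, because it acts where hair cell currents largely cancel. The wider spacing samples the suppressor's place, only broadly at these levels, and is unproven at the human eardrum, so compare both when there's time. Interleave the conditions so drift subtracts out.

The small AP could also mean poor contact. Rewet the wick with saline, confirm by otoscope that it's on the drum, and tape the lead so the foam tip doesn't drag it. Recline them with their jaw slack and recheck the click.

Run the probe alone first and look at its FFT bin, since a real response can hide in a fuzzy trace. You want about 20 dB above neighbouring bins before expecting a measurable residual, perhaps nearer 30 with a nearby suppressor. If you can't get close, spend the session on good plain CM and AP recordings. Either way, save individual sweeps and do one clamped-tube run to rule out pickup.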